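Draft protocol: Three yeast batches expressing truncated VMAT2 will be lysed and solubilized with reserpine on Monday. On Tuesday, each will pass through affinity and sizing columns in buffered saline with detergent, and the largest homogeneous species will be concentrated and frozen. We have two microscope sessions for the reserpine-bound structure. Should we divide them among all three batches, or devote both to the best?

Comments: Every batch meets its ligand only at the start, and is assumed to hold it thereafter. Binding that seems permanent in energized membranes can fail to deliver a loaded protein in detergent, and replicates would share that failure. Either schedule could spend both sessions on empty, lumen-facing VMAT2.

Choosing the largest species is no protection. Early reserpine can promote capture of host cytochrome c oxidase, so a shift demonstrates neither occupancy nor self-association. Why the site can end up empty is unknown, and laboratories disagree on whether it does. The purified complex can bind reserpine without a gradient, so use the sessions to check what a second dose changes.

1. Include a small untreated extraction on Monday, and compare sizing profiles.
2. Examine any drug-dependent peak for color and extra bands, and allow time for mass spectrometry against the yeast proteome.
3. If it is a homogeneous host complex, keep it and the early dose, since the added mass can help alignment.
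4. Split the best purified batch on Tuesday. Give half 100 µM reserpine, in molar excess, for two hours on ice, and freeze both halves.
5. Assign one session to each half, redosed sample first, and compare pocket density and conformation before modeling any ligand.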